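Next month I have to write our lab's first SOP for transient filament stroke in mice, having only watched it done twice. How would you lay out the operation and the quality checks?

I'd write it as a chronological procedure with a pass criterion at each stage, plus a one-page record per mouse. Use external carotid entry, which lets you keep the common carotid open throughout. Common carotid entry is easier but closes that vessel, which many C57BL/6 mice need to supply hippocampus and thalamus. For 23 to 28 g C57BL/6 mice, start here:

- Prepare with isoflurane (3 to 4% induction, about 1.5% maintenance), eye ointment, aseptic technique and vet-agreed analgesia, such as buprenorphine 0.05 to 0.1 mg/kg. Maintain 37°C with a feedback pad.
- Fix a Doppler probe about 1 to 2 mm behind and 5 mm lateral to bregma, and record baseline.
- Through a midline neck incision, expose the bifurcation, sparing the vagus. Tie the external carotid twice distally, divide between the ties and loop its base. Divide the occipital artery between ties, retract the digastric and put a releasable tie on the pterygopalatine artery to limit collateral flow.
- Tension the loop to control bleeding and nick the stump. Insert a 0.21 to 0.23 mm filament with about 1.5 mm of silicone, since long coatings can block the posterior cerebral artery. Advance 9 to 10 mm, stopping at gentle resistance, and snug the loop, leaving the common and internal carotids open. Early resistance usually means the pterygopalatine branch, so withdraw and redirect.
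- Occlude for 45 minutes, or 30 for better long-term survival. Withdraw, tie the stump, release the pterygopalatine tie and close. Shams get everything except the occlusion.
- Provide a warmed cage, 0.5 mL subcutaneous saline and wet food on the floor. Check twice daily and weigh daily, with approved humane endpoints.

For quality checks, require a sustained flow drop of at least 70% and recovery to at least 50% of baseline within ten minutes. Look for a sharp drop as the filament seats, and if it is shallow, check filament position and the pterygopalatine tie. Record temperature, anaesthesia time, filament lot and a 24-hour neurological score, and inspect every brain for subarachnoid blood. Specify randomisation, blinding and exclusions in advance.

Have an experienced surgeon review the draft and supervise you, starting on cadavers. Keep it provisional until ten consecutive mice give reasonably consistent oedema-corrected TTC infarcts at 24 hours, with mortality below about 20%. An open carotid may not spare hippocampus and thalamus in every lab, so check posterior sections too, as Doppler misses that damage.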